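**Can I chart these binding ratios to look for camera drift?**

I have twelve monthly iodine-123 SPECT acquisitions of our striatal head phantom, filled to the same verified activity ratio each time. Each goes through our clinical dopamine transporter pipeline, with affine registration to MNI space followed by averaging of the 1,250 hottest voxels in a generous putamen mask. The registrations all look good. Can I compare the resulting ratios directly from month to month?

**Best answer**

Keep the processing identical, including the voxel count, and plot the ratios against date with your usual control limits.

A fixed count causes trouble when head sizes differ. Affine registration leaves small-headed patients with oversized striata, which inflates their ratios and calls for scaling the count by the native-to-template determinant raised to 0.6. You are scanning one phantom, so its dimensions are constant and the determinant should barely move. Head size cannot produce a trend in your chart. Investigate any sustained shift through your ordinary camera checks.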